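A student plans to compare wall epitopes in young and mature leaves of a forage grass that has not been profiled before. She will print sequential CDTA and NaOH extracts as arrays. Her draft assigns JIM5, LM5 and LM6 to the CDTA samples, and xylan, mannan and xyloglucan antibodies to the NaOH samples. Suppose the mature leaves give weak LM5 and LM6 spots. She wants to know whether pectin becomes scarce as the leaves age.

Question 1. How do these spots arise, and what does a weak one mean?

Each solvent releases part of the wall, and an antibody reports its epitope in that part once it is printed. A weak CDTA spot could mean that the polymer is scarce, emerges in NaOH or remains undissolved. Galactan and arabinan signals peak in NaOH in the grass Brachypodium, and in spikemoss the homogalacturonan signal can do so too. Her grass is untested, so missing most of the signal is a risk that her draft cannot detect.

Question 2. How should she find out where her signals are?

Above all, she should pilot the entire panel on both extracts at both leaf ages. She can begin with 10 mg of alcohol-insoluble residue, using 50 mM CDTA at pH 7.5 and then 4 M NaOH with 0.1% v/v NaBH4. She should print dilutions and compare unsaturated signals per equal starting mass. Hemicellulose antibodies go on both because some materials, including eggplant leaves, give substantial xyloglucan signal in CDTA.

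JIM5 stays in the alkali test, since its binding survives in some materials despite the loss of methyl esters. She should try LM19 beside it for unesterified homogalacturonan, and adopt LM19 there if only that antibody binds. To verify an unexpected spot, she should pretreat arrays with increasing amounts of an enzyme specific to that polymer and look for fading against buffer controls.

Question 3. When may she call pectin scarce, or simplify the layout?

Even two extracts can leave pectin behind, so a claim of scarcity needs galacturonic acid measurements on the starting material, extracts and residue. She may remove an antibody from an extract once its signal there is consistently negligible for her species, leaf ages and protocol. Until then, she should probe both extracts and draw no conclusion about ageing from the weak CDTA spots.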